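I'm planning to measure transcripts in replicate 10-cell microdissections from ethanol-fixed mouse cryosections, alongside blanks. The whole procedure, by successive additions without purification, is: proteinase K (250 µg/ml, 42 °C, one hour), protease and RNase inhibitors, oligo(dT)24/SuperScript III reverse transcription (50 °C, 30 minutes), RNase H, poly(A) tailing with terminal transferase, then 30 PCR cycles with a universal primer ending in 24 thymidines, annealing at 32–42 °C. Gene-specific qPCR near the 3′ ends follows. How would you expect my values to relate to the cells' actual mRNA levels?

At first sight, the values should track mRNA levels. Oligo(dT) selects polyadenylated RNA, the universal primer amplifies the tailed cDNA, and assays near the 3′ end tolerate short products.

But what else is in that tube? Proteinase K strips histones from genomic DNA, and nothing afterwards removes or digests it. Ten diploid cells contain up to about twenty copies of each locus, comparable to the cDNA yield from a scarce transcript. That would hardly matter if only cDNA were preamplified. However, the mouse genome is rich in A/T runs, many associated with retrotransposons, and a T24 primer annealing at 32–42 °C can prime at them. Terminal transferase can also tail broken genomic ends. Sequences between suitable sites can then amplify through all 30 cycles, and 3′ assays usually sit within one exon, so they cannot distinguish those products from cDNA. Blanks contain no genome and would still look clean.

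So I wouldn't trust the simple reading. Abundant transcripts should mostly reflect mRNA, but scarce or silent genes can read falsely high, by amounts that vary with locus and replicate. Run matched 10-cell samples without reverse transcriptase to see which assays are affected, and remove genomic DNA before tailing, for example by using biotinylated oligo(dT) and washing the cDNA on streptavidin beads. As written, your values represent mRNA plus a variable genomic contribution.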